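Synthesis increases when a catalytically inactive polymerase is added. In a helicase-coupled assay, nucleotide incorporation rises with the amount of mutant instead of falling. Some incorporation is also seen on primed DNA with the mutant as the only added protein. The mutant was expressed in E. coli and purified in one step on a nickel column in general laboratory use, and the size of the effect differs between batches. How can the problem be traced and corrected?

The mutant preparation almost certainly contains active polymerase. The likeliest source is His-tagged wild type left on the shared column, followed by host enzymes such as Pol I that survive a single nickel step. Residual activity of the mutant itself fits the batch variation less well.

To trace it, purify empty-vector lysate on both the old column and new resin, then assay the eluates on primed DNA. Activity only from the old column means carryover, while activity from both points to a host enzyme. If neither is active, earlier carryover is still possible, but sequence the plasmid to exclude a mixed stock.

Remake the mutant from a sequence-verified single colony, using new resin reserved for it and a disposable column. Wash with 0.5 to 1 M NaCl and 20 to 40 mM imidazole if the protein tolerates this, then add heparin or anion exchange and gel filtration. Clean shared tubing and compatible columns with 0.5 M NaOH first. Assay fractions before pooling, since activity peaking away from the mutant reveals a contaminant. If activity still tracks the mutant exactly, substitute a second catalytic residue.

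Accept a batch only if it gives background incorporation at your highest concentration and longest incubation, and also inhibits wild type on primed DNA. Spiking it with 0.01 to 1% wild type shows how much contamination you could detect.

If a batch passes these tests but still modestly stimulates the coupled assay, the mutant may be stabilising the helicase without displacing the working polymerase. Check whether it lengthens unwinding by the helicase alone, against matched storage buffer.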